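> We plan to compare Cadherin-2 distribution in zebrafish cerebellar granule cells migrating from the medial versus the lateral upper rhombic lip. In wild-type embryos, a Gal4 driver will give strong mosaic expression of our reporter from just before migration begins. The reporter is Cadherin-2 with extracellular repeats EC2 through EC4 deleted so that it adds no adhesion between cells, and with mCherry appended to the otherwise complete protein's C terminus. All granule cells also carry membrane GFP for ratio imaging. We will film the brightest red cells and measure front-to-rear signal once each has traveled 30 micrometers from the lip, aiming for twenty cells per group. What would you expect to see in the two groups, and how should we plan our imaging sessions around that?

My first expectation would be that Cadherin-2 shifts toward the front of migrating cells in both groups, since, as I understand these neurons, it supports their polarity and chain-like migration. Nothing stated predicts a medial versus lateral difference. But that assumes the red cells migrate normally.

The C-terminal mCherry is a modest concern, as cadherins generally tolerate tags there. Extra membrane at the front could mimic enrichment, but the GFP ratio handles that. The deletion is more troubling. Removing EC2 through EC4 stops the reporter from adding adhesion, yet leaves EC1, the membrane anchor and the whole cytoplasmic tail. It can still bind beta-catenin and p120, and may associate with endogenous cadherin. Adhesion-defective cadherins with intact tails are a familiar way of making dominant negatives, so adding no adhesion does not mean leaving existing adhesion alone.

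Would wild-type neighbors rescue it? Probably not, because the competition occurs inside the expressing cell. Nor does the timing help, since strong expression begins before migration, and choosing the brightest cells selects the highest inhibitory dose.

The likely result in both regions is therefore that bright cells stay at or near the lip and seldom reach the 30 micrometer mark. I cannot tell how complete the block would be, but any cells that escaped would be a selected minority, so longer movies would not rescue the comparison.

What does a usable reporter need? It must avoid adding catenin-binding tails as well as avoid adding adhesion. Dimmer cells still carry the inhibitor, and a full-length transgene adds both tails and adhesion on top of the normal supply. Replacing this construct's tail with mCherry should remove the competition, although we would then have to show that it follows native cadherin. Tagging the endogenous gene adds no extra copies and directly reports the protein whose distribution we want to compare. It takes longer, but it best suits a quantitative question about regional differences.

I would postpone the sessions and knock mCherry into the C terminus of endogenous Cadherin-2, transplanting labeled cells into hosts lacking the red tag so that each front and rear can be assigned to one cell. In the first movies, I would confirm that tagged cells leave the lip as often and as fast as their GFP-only neighbors. Their arrival rate at 30 micrometers then tells us how many sessions twenty cells per group will need.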